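GFP stripped of its lysines accumulates poorly in yeast, possibly because it misfolds. The lysines are removed so that chains stalled on ribosomes escape destruction and clump, yet this reporter shows no clumps in plain extracts. Someone could easily blame the biology for a weakness of the carrier.

I've also been reading about Sec22b knockdown, meant to cut one supply route for antigen presentation in immune cells. It can deplete a separate set of helpful endosomes too, possibly by misrouting. Both manipulations reach beyond their targets, and repeating them would faithfully repeat the side effect.

Now for today's job.

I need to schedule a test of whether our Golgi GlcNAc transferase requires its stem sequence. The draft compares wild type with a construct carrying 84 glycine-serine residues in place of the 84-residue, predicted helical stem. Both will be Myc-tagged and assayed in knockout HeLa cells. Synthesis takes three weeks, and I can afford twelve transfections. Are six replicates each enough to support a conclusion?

Before counting replicates, I should ask what else this swap disturbs. Erasing sequence corresponds to removing lysines or cutting the supply route. The unplanned casualty is spacing: about 125 Å of helix becomes a coil that can extend to nearly 300 Å. Six replicates might give me a very precise deficit, which I'd wrongly report as a sequence requirement. The GFP problem calls for another carrier, but I may only need another amount of the same linker.

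An identical residue count is no control for length. Linkers can fail from excess as well as shortage, possibly through misfolding, and one about half as long can keep full activity where the matched one doesn't. With evidence from just one enzyme, I can't assume an optimum.

I'll put 4, 46 and 84 residues in the same synthesis order. With wild type, that makes four constructs in triplicate. I'll measure cellular product and abundance-corrected activity, and specify now that the best replacement decides whether the sequence is needed.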